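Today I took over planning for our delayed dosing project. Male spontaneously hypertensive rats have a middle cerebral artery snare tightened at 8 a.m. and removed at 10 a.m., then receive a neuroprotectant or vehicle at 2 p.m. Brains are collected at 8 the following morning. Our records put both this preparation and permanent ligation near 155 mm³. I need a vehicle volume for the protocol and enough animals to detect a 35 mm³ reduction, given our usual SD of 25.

Infarct volume depends on when flow returns, and late reflow can carry it above the permanent value. In this strain, release at 6 hours may produce a 24-hour lesion half again as large, although release at 2 to 4 hours adds nothing apparent. The evidence is mixed across laboratories, so I would check with a pilot if we ever delayed release.

Looking at our schedule, though, only the injection happens at 6 hours. The snare comes off at 2 hours, which is on the early plateau, and our own records already cover that timing. I have no reason to scale the estimate up.

I will write down 155 mm³ for vehicle. For 80 percent power at a two-sided 5 percent level, 16 × (25 / 35)² + 1 rounds up to 10 rats per group, plus an allowance for exclusions. We will confirm reflow by eye, keep anesthesia and feeding the same, and compare swelling-corrected volumes between drug and vehicle in the ordinary way.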